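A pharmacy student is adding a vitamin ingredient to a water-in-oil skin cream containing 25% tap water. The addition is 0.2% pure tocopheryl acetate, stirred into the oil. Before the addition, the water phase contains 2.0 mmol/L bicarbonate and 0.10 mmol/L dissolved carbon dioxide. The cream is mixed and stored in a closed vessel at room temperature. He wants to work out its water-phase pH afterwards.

An additive lowers the pH when it delivers acid to the water, as formulated water-soluble tea extracts can through ingredients besides their named active compound. Pure tocopheryl acetate has no accompanying ingredients, releases no protons and stays in the oil. The usual bicarbonate calculation is therefore sufficient.

At equilibrium, Ka equals the hydrogen ion concentration multiplied by the ratio of bicarbonate to dissolved carbon dioxide. Taking logarithms gives pH = pKa + log(bicarbonate/carbon dioxide). The addition changes neither concentration, so pH = 6.35 + log(2.0/0.10), or about 7.7, just as before.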